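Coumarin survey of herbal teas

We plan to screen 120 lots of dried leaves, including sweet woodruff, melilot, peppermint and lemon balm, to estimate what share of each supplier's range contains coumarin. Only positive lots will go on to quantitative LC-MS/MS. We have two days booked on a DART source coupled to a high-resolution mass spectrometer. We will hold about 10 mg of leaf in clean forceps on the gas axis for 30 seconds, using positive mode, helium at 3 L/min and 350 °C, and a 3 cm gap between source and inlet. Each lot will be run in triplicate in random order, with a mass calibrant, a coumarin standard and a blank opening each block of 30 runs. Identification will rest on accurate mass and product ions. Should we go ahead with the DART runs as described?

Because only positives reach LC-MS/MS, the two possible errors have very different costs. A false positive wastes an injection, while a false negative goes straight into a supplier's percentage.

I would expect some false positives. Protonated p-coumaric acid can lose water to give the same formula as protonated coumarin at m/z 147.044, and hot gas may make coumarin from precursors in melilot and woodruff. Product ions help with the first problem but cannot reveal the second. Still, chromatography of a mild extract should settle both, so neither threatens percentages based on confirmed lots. But what happens to the leaf itself during those 30 seconds? It is dry and brittle, and it sits in a 350 °C stream aimed at the inlet. It could scorch and shed crumbs, and one woodruff crumb lodged in the warm interface could release real coumarin into many later runs. That would cost far more than one injection. With a blank only every 30 runs, whole blocks could look positive, and cleaning would eat into your two days. Debris could also lower sensitivity, producing the false negatives that nobody rechecks.

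The vapor needs to reach the inlet while the solids stay behind, so I would not use bare forceps. Put each 10 mg portion in the tip of a fresh cone of folded filter paper, clamp it shut and fix the tip on the gas axis, keeping your source settings. Paper may cost some signal, so confirm that peppermint spiked at your lowest reportable level is still detected. Run an empty cone at the start and after strong positives to check the background.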